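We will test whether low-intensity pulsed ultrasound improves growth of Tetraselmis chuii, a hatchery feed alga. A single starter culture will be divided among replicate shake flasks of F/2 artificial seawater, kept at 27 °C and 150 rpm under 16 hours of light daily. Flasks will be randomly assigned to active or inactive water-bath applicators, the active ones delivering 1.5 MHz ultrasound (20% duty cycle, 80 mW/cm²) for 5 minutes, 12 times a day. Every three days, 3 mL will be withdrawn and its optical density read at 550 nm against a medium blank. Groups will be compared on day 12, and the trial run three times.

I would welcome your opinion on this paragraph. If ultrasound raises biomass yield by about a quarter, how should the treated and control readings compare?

Let's ask what the spectrophotometer sees. At 550 nm we are away from the main chlorophyll absorption bands, so we mostly measure light scattered by cells. For cells of similar size and composition, that tracks biomass, and modest pigment changes matter little.

Could ultrasound raise the reading with no extra growth? It might break up clumps or release cells from the glass, but it would need to redistribute a sizeable fraction of the culture to mimic a quarter more biomass. Both groups are already shaken continuously, and our pressure amplitude is roughly 0.1 MPa or less, too low for appreciable inertial cavitation at 1.5 MHz. Debris and lingering bubbles are therefore unlikely too. With no growth effect, we should see essentially matching readings, provided we resuspend these readily settling cells before sampling and reading.

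Could we hide a real gain? Dense suspensions scatter light repeatedly, which compresses differences. If day-12 readings exceed roughly 0.5 to 0.8, we should dilute in medium and multiply back, which removes that problem.

So the paragraph describes a sound comparison, and we expect the treated flasks to have a blank-corrected optical density about 1.25 times the control on day 12, for example 0.50 against 0.40. If yield means biomass gained since inoculation, that ratio applies after subtracting the starting reading, though a small inoculum makes the distinction minor.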